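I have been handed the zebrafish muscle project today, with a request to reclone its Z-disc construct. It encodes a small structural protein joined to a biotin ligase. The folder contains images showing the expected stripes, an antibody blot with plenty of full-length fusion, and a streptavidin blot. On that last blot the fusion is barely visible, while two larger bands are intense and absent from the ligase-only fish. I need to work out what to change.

Perhaps I should change nothing. An inactive ligase would not produce those larger bands. Signal roughly multiplies local abundance, closeness and ability to accept biotin, so judging by self-labeling could make me discard a working construct on a poor substrate.

I cannot assume that explanation in fish. I will identify a labeled neighbor, tag it, and compare both directions. If it labels itself and others well while my small protein stays faint, poor acceptance becomes more likely. Any expected partner that is missing also gets a turn as bait before I exclude it.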